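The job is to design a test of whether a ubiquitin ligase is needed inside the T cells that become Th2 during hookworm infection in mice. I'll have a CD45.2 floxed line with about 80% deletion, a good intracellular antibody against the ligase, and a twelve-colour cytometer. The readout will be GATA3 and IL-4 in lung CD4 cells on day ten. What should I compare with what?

The antibody makes it inviting to split each sample into cells with and without ligase. But that treats them as independent, when this fate is one that cells recruit each other into. With most recruiters out of action, even willing cells can be left undifferentiated.

IL-4 may do some of that recruiting here, though hookworms can also induce Th2 cells without it. If ligase-negative cells can't make it, the positive 20% will probably receive too little. My baseline would fall towards the mutants, and I could clear the ligase of a role that it really has.

I can't take equal phenotypes as evidence against an intrinsic requirement, then. I need wild-type cells numerous enough to restore the response, with mutants alongside them. I'll reconstitute irradiated CD45.1 mice with a 50:50 blend of mutant and CD45.1/CD45.2 control marrow, plus a control-only group, and leave them at least eight weeks before infection. At harvest I'll exclude host cells and use the antibody to remove escapers from the mutant gate. If control cells in the blend trail the control-only group badly, I'll use less mutant marrow. Otherwise, a paired test of GATA3+ IL-4+ frequency between the two donors will give my answer.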